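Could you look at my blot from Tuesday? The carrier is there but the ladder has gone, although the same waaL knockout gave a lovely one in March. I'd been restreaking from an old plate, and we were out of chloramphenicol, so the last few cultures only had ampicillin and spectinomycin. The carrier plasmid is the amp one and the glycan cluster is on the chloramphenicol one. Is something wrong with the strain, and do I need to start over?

You probably don't need to start over. I can't see the blot here, but the likeliest explanation is that the cells lost the glycan plasmid without chloramphenicol. Ampicillin kept the carrier plasmid, so you still get protein with no sugar to attach. The waaL deletion itself won't revert.

Once you have chloramphenicol, streak your glycerol stock from March or earlier on all three antibiotics, using your usual concentration (typically 25 to 34 µg/mL chloramphenicol). Without a stock, retransform the glycan plasmid. Adding the drug back won't restore a lost plasmid.

To confirm, patch about 20 colonies from the recent culture onto plates with and without chloramphenicol:

- If most fail on chloramphenicol, plasmid loss is your answer.
- If they grow, the cluster or transferase may have mutated during restreaking. Fresh transformants made with verified plasmids should fix either.

Induce two or three fresh colonies and blot them beside a March sample, if you have one. If that sample has also lost its ladder, check the transfer and antibody. If only the new cultures fail, make fresh inducer and check both glycosylation plasmids by digest or sequencing.

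When the ladder returns, freeze several vials of that clone and start each experiment from a plate less than a week or two old.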